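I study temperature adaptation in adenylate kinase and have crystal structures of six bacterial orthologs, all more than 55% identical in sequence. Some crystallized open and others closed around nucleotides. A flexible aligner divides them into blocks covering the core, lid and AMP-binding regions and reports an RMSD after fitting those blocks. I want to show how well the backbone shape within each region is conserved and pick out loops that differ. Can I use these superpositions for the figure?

Yes, use the flexible superpositions. RMSD measured after bending becomes misleading when it is used to decide whether proteins are related, because unrelated structures also fit well once their fragments move independently. That task calls for one rigid fit of the matched residues. Your proteins are established orthologs, and you are asking about local shape, so there are no decoys to reject. A single rigid fit would mostly show lid opening and obscure what you want to see.

1. Choose a well-resolved, complete structure as the reference, and align the other five to it with identical settings.

2. Compare the residue matches with a sequence alignment. At this level of identity they should largely agree, so investigate any register shifts.

3. Check that block boundaries fall near plausible hinges. A break in the middle of a loop of interest could absorb the difference you are looking for.

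4. Define a common set of matched residues for each block, so that the numbers are comparable across orthologs.

5. Keep the block transformations and measure the distance dᵢ between each matched pair of Cα atoms. For a block containing n pairs, report RMSD = √(Σdᵢ²/n) together with n.

6. Plot dᵢ along the sequence and inspect stretches that stand out. Check their electron density, B-factors and crystal contacts before interpreting them.

7. Where possible, confirm each difference between structures in the same ligand state, since nucleotide binding can reshape loops as well as move whole regions.

8. Draw the overlays, and state in the caption that blocks were fitted separately. Include their residue ranges and identify which structures were open or closed.

The resulting figure will support statements about conservation within each region. Loops that still differ after these checks are reasonable candidates for experiments on temperature adaptation.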